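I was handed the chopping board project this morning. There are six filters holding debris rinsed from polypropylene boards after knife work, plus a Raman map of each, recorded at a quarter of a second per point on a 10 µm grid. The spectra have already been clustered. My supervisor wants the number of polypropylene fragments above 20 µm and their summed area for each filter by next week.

If I just totalled the polymer pixels, I could miss something like two thirds of the area, and perhaps every second fragment. At that exposure, feeble edge spectra get no assignment, and entire pieces can drop out.

I need darkfield pictures for counting and sizing, with the automatic outlines tested against some I draw myself. Then I will give each particle one central acquisition of roughly 20 s and total only the library-confirmed polypropylene.

Not every lab sees such losses, so I will lay an existing map over its picture to check ours.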